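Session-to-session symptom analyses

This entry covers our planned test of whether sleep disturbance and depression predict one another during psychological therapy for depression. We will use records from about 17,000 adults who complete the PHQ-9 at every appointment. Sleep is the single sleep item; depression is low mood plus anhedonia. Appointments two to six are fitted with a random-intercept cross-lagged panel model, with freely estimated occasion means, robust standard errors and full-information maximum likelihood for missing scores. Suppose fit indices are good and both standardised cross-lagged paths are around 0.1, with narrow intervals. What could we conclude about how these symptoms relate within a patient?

The step I would examine hardest is the random intercept. It removes each patient's stable level, while the occasion means remove average improvement. Neither removes differences in how quickly patients improve. A fast responder moves from above their expected level to below it on both symptoms, so either symptom can predict the other without influencing it. Recovery rates vary substantially during therapy, plausibly enough to produce paths of 0.1. Good fit over five appointments does not exclude this, and 17,000 patients only make a biased estimate precise.

The questionnaire also adds something. It asks about the past fortnight, so weekly appointments rate some of the same days twice. In addition, a noisy single sleep item controls incompletely for earlier sleep, letting correlated mood scores stand in for it. Both effects could matter at this size.

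You could conclude that the scores show small reciprocal prediction under this model, but not yet that a patient's sleep and mood fluctuations feed into each other. Add correlated random slopes, using a latent curve model with structured residuals, and check appointments at least two weeks apart. I would expect the paths to shrink. Whatever survives would support within-patient prediction, though not causation.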